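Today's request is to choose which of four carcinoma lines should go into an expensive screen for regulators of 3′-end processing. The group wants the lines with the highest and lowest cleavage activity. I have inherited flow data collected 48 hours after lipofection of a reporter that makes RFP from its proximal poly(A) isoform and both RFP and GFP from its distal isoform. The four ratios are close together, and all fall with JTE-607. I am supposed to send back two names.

My choice depends entirely on a ranking between lines, and these data may not provide one. Transiently transfected reporters can compress real differences while responding normally to an inhibitor. I could end up picking the extremes of noise. I need the reporter integrated, and I cannot assume that gating on matched expression would achieve the same thing.

1. I will pair a weak proximal site with a strong distal one so that GFP remains measurable. The cassette goes under a doxycycline-inducible promoter between piggyBac repeats, with rtTA and a resistance marker supplied. I also need a version with no proximal site.
2. I will co-transfect each construct with transposase, making three independent polyclonal pools per line to average over insertion positions.
3. I will select and passage for about two weeks. Free plasmid is gone when a parallel culture, with neither transposase nor selection, stays dark after induction.
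4. I will run a 24–72 hour pilot to see when the ratio settles, then induce all four lines together and read them at around 48 hours.
5. For each pool, I will take median log2(RFP/GFP) in RFP-positive cells and subtract that line's control value to correct for translation differences. Higher scores mean more proximal usage, and pools are the replicates.
6. I will check the order against endogenous isoform ratios by 3′-end sequencing or multigene RT-qPCR. I will include intronic sites, where differences may be clearer than in 3′UTRs.
7. For extra support, I can titrate JTE-607 from 0.1 to 10 µM. The more active line should show the steeper decline.

I cannot rescale the old numbers, because the evidence for masking is too narrow to supply a correction factor. I will tell the group to expect a few weeks' delay, and nominate two lines once the pools and endogenous genes agree.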